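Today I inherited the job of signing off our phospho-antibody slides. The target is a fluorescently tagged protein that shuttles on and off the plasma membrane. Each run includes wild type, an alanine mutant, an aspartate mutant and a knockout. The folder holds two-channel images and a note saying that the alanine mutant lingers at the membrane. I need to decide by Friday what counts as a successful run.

Rushing this, I would fail slides for blank wild-type membranes or stained aspartate cells, although both could be correct. The tag shows where most protein sits, while the phosphorylated form may exist only briefly inside. I will trap the protein internally and look for new staining on the tag, absent from identically treated alanine and knockout cells. I will also blot the aspartate protein beside phosphorylated, dephosphorylated and alanine forms. If specifically recognized, it becomes my candidate detection control, because its epitope survives phosphatases even where wild type is unstained.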